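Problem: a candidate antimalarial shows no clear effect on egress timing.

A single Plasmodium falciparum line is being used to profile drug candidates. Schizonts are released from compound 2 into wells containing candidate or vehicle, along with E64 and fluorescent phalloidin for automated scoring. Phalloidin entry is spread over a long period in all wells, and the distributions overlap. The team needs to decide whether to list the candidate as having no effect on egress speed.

Listing it as inactive could discard a real effect, and the vehicle times could be about twofold too long. E64 stops the final rupture, but can also slow and scatter the vacuole rupture and poration that come first. A candidate acting through the same proteases may have little left to change. Having E64 in every well therefore does not make the comparison safe, and halving the times will not rescue it.

Repeat the measurement as follows.

1. Hold mature schizonts in 1 µM compound 2 for 4–6 hours, using the same duration for every treatment.
2. Wash into 37°C medium containing phalloidin and either candidate or vehicle. Omit E64, which is the essential change, and count time from washout.
3. Start recording after a fixed interval of no more than about 4.5 minutes.
4. Run a pilot to about 30 minutes and set the window from these wells. Most vehicle ruptures should fall roughly between 7 and 21 minutes. Extend the movie if treated cells are still bursting, and expect later onset if you use compound 1.
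5. Identify vacuole rupture in DIC by the abrupt drop in contrast and the more distinct, mobile merozoites. Catch poration with rapid frames, or report host rupture as its upper bound.
6. Count cells already burst as rupturing at or before the first frame, and give the fraction that never ruptures for each treatment.
7. Confirm unusual egress morphology in schizonts that have never received a PKG inhibitor.
8. Use separate E64 wells to ask whether poration still occurs or whether the candidate's effect needs cysteine protease activity.

The delay is not a consistent finding across labs, and evidence for masking is slight and may not extend to drugs. Check your assay by comparing the candidate-minus-vehicle difference with and without E64 in independent preparations.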